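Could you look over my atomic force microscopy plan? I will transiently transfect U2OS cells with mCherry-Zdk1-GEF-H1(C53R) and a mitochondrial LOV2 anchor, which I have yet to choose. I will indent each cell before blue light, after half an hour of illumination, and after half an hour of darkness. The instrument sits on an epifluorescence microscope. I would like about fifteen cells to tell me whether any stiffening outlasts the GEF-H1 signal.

Book time for about thirty cells, because darkness will not end the GEF-H1 signal in all of them. Choose NTOM20-CCL-moxBFP-CCL-LOV2, since informal experience suggests that plain TOM20-LOV2 clumps and recaptures this cargo poorly. How much you gain is uncertain, and even the moxBFP version retrieves the cargo in only about half of cells after long illumination.

Pair each indentation with an mCherry image, and measure a cytosolic region clear of the nucleus and crowded mitochondria. A workable schedule is 30 minutes of 427 nm light at about 3 μW, three downward steps over 10 minutes, and about 33 minutes of darkness.

Score the images before opening the force curves. A cell qualifies if its cytosolic signal rises in the light, then drops toward baseline as its mitochondria brighten again. The cantilever alone cannot distinguish lasting stiffening from continued stimulation by GEF-H1 that is still free.

Compare stiffness with cytosolic cargo in the qualifying cells, and state how many others you excluded. Conclude that stiffening outlasts the signal only if it persists where the cargo went back.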